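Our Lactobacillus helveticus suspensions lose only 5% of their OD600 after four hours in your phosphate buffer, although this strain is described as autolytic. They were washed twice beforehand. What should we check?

Four hours may simply be too short, so follow the suspensions to 24 and 48 hours. If lysis stays low, check these in order:

1. Harvest in exponential phase, around OD600 0.8 to 1.0, because older cells often lyse slowly.
2. Wash only once in cold buffer, since washing can remove autolysins. Avoid LiCl, which strips surface proteins.
3. Incubate at 37 to 42°C, and compare pH 5.5 and 6.5, with and without 0.2 M NaCl.
4. Start near OD600 0.6 and mix before reading, because dense suspensions mask losses.

One plate comparing young and overnight cells, washed once or twice, should separate the main causes. Include mutanolysin as a positive control. If only that clears, measure aminopeptidase release, as cells can leak enzymes while losing little turbidity.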